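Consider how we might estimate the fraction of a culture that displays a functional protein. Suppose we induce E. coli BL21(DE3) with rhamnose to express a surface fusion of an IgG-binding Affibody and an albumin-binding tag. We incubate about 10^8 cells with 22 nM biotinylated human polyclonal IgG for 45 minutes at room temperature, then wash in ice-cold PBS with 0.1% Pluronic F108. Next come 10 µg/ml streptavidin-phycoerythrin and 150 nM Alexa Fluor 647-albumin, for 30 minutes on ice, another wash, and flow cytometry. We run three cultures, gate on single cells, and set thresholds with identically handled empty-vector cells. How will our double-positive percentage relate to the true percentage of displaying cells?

The estimate depends on whether displaying cells become clearly brighter than the controls in both channels. Nonspecific binding is the first consideration, particularly because human polyclonal IgG can include antibodies against E. coli. However, these are a small share of the total. Even 1% would amount to only about 0.2 nM, whereas most of the 22 nM can bind the Affibody. Empty-vector cells carry essentially the same native surface, so this background is built into the threshold. A false double positive would also need to bind albumin, which these bacteria do poorly. Background would have to approach the specific signal, or rise sharply upon expression, to matter, and neither is likely in a healthy culture.

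Reagent supply is tighter. Assuming a volume of 100 to 200 µl, there are roughly 13,000 to 26,000 IgG molecules per cell, against perhaps 10,000 to 100,000 displayed proteins. IgG could therefore be depleted. In a mixed suspension, though, it is shared among the displaying cells, leaving each with thousands of labels when a few hundred phycoerythrins are generally detectable. Streptavidin-phycoerythrin, at roughly 30 nM, is comparable to the entire IgG input, and albumin supplies about 100,000 or more molecules per cell. Depletion could compress brightness without appreciably changing the number of positive cells.

Timing is also adequate. An association rate of roughly 10^5 per molar per second gives binding on a scale of several minutes, well within 45 minutes. Some IgG will dissociate after washing, but cold and multivalent attachment slow this, and probably 90% or more would have to leave before typical cells became negative.

The double-positive percentage should therefore closely approximate the true percentage displaying functional protein, with a slight undercount of cells whose display is too weak to clear the thresholds. The procedure is suitable for that purpose, although phycoerythrin intensity should not be read as a copy number.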